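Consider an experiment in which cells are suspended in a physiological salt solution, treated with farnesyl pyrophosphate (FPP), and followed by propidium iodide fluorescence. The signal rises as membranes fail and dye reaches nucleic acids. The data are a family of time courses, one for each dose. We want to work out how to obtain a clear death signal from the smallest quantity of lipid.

The salt solution already contains calcium when FPP arrives. Roughly, available FPP equals added FPP minus precipitated FPP, and calcium can increase that loss. Yet killing requires calcium, so we can only postpone it. Therefore, incubate washed cells with FPP in calcium-free saline for 10 minutes, then start the reaction with 2 mM CaCl₂. For P815 cells, expect to need about a third to a sixth as much lipid. The precipitation argument is likely but unproven, so compare both orders in one buffer and look for deposits under a microscope.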